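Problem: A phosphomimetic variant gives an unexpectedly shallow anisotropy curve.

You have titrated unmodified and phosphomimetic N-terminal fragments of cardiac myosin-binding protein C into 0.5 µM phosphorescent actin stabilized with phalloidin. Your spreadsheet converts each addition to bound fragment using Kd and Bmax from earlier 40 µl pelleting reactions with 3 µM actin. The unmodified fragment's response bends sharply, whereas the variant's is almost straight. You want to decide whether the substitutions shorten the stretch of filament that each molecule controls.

Possible cause: The horizontal axis may be wrong for one fragment. Pelleting yields apparent constants, which need not carry over from 3 µM to 0.5 µM actin, and close relatives can differ in how well they carry over. Counting twice as many molecules as are really attached makes each look half as potent and cuts the fitted reach by about half.

What will not help: More preparations repeat the same systematic error. Depletion must be accounted for, but ignoring it tends to underpredict binding at lower actin, so correcting it will not cure an overprediction.

Main remedy: Rebuild the axis from direct measurements.

1. Spin each fragment with 0.5 µM actin, using the dye, phalloidin, buffer and temperature of the anisotropy run. Raise the volume to 240 µl so that the pellet remains measurable.

2. Include concentrations from the lowest to the highest addition. Replace the spreadsheet's values with v, the measured molar ratio of bound fragment to actin.

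3. Graph old and new occupancies together for each fragment, and revisit conclusions wherever they diverge. The evidence for this problem is narrow and its mechanism is unknown, so do not presume that the weaker binder is affected or that the error is exactly twofold.

Then finish the analysis.

4. Obtain the angular amplitude from the starting (r0) and final (r∞) anisotropies: θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

5. Fit both a line and θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 representing actin alone. Accept cooperativity only if the second is clearly superior, and read n as an approximate number of protomers controlled per fragment.

6. State both n and the maximal restriction, θ0 − θsat. A shallow initial slope reflects their product, so it does not by itself establish shorter reach.

7. Screen for bundling with turbidity and FRET between separately labeled filaments, confirming that 20 mM MgCl2 gives a signal. Loosely packed bundles may escape FRET.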